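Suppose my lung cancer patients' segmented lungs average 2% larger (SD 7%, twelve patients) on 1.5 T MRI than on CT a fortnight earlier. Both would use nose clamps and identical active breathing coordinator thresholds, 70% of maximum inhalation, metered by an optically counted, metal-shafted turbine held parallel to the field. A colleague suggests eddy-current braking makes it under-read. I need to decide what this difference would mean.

Identical thresholds give identical inhaled volumes only if the turbine behaves the same in both rooms, so I should examine my colleague's idea. The direction fits, since an under-reading turbine would admit extra air before the valve closed. But eddy-current braking needs changing flux through conducting paths. A symmetrical shaft spinning about an axis parallel to a uniform field sees essentially none. Slight misalignment adds a transverse component, but the resulting torque on a thin shaft should be tiny, and optical counting is unaffected by the field.

How much error would I need? With roughly 3 litres in the lungs at rest and 1.5 litres metered on top, 2% is about 90 ml, requiring an under-read of around 6%. That seems unlikely in this geometry.

I also can't assume that everything else cancels. MRI and CT define lung boundaries differently, and shifting the outline by half a millimetre over roughly 2,000 square centimetres changes the volume by 100 ml, enough to cover the whole difference. Meanwhile, the coordinator fixes only the air added above resting end-expiration, and that baseline can shift over a fortnight with positioning, abdominal filling or disease. Such shifts could plausibly explain much of my scatter.

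Finally, I should ask whether there is an offset to explain. My standard error is 7% divided by the square root of twelve, or about 2%, giving a 95% confidence interval of approximately −2.4% to +6.4%.

I would read this as no detectable systematic difference in lung volume between MRI and CT, and no evidence of turbine braking. I would report the interval, since a bias of a few percent remains possible and individual patients agree less closely than the mean. Passing a calibration syringe through the turbine inside and outside the field would answer my colleague directly, and I would expect matching readings.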